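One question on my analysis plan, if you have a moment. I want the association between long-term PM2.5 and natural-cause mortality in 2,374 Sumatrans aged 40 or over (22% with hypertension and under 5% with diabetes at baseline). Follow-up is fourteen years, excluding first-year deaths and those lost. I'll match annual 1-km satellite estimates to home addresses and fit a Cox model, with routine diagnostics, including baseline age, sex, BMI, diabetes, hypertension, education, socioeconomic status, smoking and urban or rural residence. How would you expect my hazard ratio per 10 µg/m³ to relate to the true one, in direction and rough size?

A Cox model compares each person who dies with those still at risk, so your estimate comes from exposure differences between otherwise similar people, and its precision depends on that spread and the number of deaths. Satellite estimates blur those differences. Averaging over a grid cell mostly costs precision, while prediction errors and unrecorded moves usually pull the hazard ratio towards 1.

I do wonder about adjusting for hypertension and diabetes, since pollution may contribute to both. To hide the association, though, they would have to carry much of the effect. Suppose 10 µg/m³ adds two percentage points to hypertension prevalence, and hypertension raises mortality by half. That is roughly 1% extra mortality, against a plausible total of around 10%. Diabetes is too uncommon here to add much, and baseline adjustment leaves disease arising over the next fourteen years untouched. I'd keep both in.

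So I'd expect your hazard ratio to point the same way as the true one and sit modestly closer to 1, mainly through exposure error. As a rough guess, a true 1.10 would become 1.06 to 1.09 on average.

Chance will probably move it more than that. Assuming about 400 deaths and an exposure standard deviation of 5 µg/m³ after adjustment, an estimate of 1.08 would have a 95% interval of roughly 0.9 to 1.3, so your particular result could land on either side of the truth.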